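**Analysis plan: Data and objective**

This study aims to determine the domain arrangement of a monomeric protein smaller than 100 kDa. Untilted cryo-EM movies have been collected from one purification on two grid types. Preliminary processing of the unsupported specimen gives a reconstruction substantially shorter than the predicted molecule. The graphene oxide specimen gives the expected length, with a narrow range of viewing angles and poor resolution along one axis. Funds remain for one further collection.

The conventional course would be to abandon the unsupported data and tilt the coated grids. That sacrifices signal and may discard complete molecules, in complementary orientations, that are obscured by a truncated majority.

We will therefore first identify the density marking completeness in separately processed graphene oxide classes. From the full unsupported stack, including earlier rejects, we will remove the populous partial classes. The remainder will undergo repeated 2D classification with more classes until no further complete views emerge. Classes will qualify by secondary structure and the marker density, regardless of population. We will not rely on 3D classification, which can distinguish these forms less accurately.

Because this strategy is not widely validated, we will measure the intact fraction and compare orientation distributions. Complementary sets will be merged, deduplicated and refined, then assessed for coverage, directional resolution, helix count and retention of the marker.

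If useful views are present but scarce, the remaining session will be untilted and unsupported. If they are absent, we will pilot a 30–35° tilt and extend it only if the map improves.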